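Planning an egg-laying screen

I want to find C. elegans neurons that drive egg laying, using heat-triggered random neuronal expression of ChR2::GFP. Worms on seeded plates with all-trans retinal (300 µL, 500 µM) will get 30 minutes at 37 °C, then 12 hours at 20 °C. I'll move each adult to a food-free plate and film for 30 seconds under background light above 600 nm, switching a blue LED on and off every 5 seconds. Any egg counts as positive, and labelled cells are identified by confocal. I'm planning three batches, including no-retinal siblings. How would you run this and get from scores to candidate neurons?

We're borrowing an assay that normally uses gravid adults with stable ChR2 expression, so we need eggs in the uterus and enough functional channel in the right cell. Twelve hours on food with retinal should allow recovery and expression, assuming the heat-triggered switch stays on. Mosaics may label only one neuron of a pair, but a strong driver such as HSN should work singly. Weak drivers may be missed, so negatives tell us less than positives.

Could heat shock, transfer or blue light produce eggs anyway? At roughly four to ten eggs an hour, we'd expect at most about 3 to 8% of worms to lay in 30 seconds, and fewer off food. Heat stress and mechanical stimulation tend to suppress laying, while brief blue light mainly provokes escape. The no-retinal siblings experience all three, so they would expose any background large enough to matter.

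We can therefore run it as planned. We keep retinal plates dark, use visibly gravid young adults, and allow the same short settling time after transfer. We score any egg, record its timing against the pulses, and recover each worm individually. Then we image both positives and negatives, identifying GFP cells by position and processes, and rank neurons by how much their labelling raises the chance of laying. We should expect few positives without retinal and strong enrichment of one or both HSNs among responders. Other candidates should still predict laying in worms without HSN labelling, and we confirm them by cell-specific activation and ablation.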